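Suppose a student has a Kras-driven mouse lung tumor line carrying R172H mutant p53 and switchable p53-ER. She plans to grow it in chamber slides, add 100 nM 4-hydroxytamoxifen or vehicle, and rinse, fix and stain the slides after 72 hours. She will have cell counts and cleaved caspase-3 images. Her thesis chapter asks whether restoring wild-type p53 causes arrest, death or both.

**1. Would slower growth without extra caspase staining show that p53 only arrests this line?**

No. Lines from this model slow down both as monolayers and in Matrigel, yet apoptosis can be detectable at 72 hours only in the gel. Whether the gel permits death or merely holds dying cells that rinsing would remove is unsettled.

**2. What should she add?**

She should embed the same line in 3:2 Matrigel and DMEM/F12, and compare death with vehicle within each format. Cells lacking p53-ER should receive the drug in both formats to reveal toxicity.

**3. Can she later return to slides alone?**

Results differ between labs, so her own cells must decide. At 24, 48 and 72 hours, she should score caspase-positive cells against vehicle in gels, rinsed monolayers, and monolayers plus all floating cells, including those from medium changes. If rinsed slides match the gels' rise, slides suffice. If matching takes floating cells, she always counts them. If a gap persists, she keeps both formats.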